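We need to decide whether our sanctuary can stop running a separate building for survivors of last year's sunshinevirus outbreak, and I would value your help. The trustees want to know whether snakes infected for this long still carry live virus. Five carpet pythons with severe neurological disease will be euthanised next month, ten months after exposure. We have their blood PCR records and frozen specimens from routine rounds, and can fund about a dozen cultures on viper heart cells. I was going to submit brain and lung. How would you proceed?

Change the specimens first. Brain and lung can show clear pathology yet yield no virus in long-standing infection, so your plan could persuade the trustees to end isolation while snakes are still shedding.

1. Start weekly combined oral-cloacal swabs into buffered saline, freezing a portion each time, and retrieve all archived swabs. If euthanasia is brought forward, swab several times beforehand.
2. Rank each snake's swabs by qPCR and assign its first culture to the highest load. This choice matters most. Include early dates, because loads fluctuate and generally run lower after about seven months. No known threshold guarantees growth.
3. Vortex and clarify the fluid, put it through a 0.45 µm filter, and culture it in medium with antibacterial and antifungal agents.
4. At necropsy, pool liver and kidney, homogenise and clarify them, and use this for the second culture.
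5. Send brain and lung for histology, and freeze spare tissue and swab fluid.
6. Passage about weekly, look for syncytia and confirm by qPCR of the supernatant. Run samples from uninfected animals alongside.
7. If both cultures from a snake fail, spend a spare culture on another high-load swab.
8. Compare the results with your PCR records. Established infection gives persistently positive swabs and blood, although blood can lag by weeks. Occasional weak swabs with negative blood may reflect contamination from a cage-mate.

Report the collection date with every isolate. A positive swab culture demonstrates infectious shedding on that date, while a positive organ culture shows live virus at death. Recovery from recent swabs or organs argues strongly for keeping the building. Negative cultures cannot exclude infection and would not justify closing it.

The evidence behind this ranking is small, and part of the swabs' advantage comes from choosing among many dates. Compare your own swab and organ results, and expect less from a lone swab taken at death.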